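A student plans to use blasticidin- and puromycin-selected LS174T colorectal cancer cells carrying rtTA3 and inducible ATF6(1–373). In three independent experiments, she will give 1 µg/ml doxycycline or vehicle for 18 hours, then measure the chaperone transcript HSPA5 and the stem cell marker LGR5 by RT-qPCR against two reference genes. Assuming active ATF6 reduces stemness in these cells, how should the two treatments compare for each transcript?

Let's imagine we get a clean change in both transcripts, with stable reference genes, and wrongly credit ATF6. What would vehicle have missed? It lacks both doxycycline and induced protein, so either could be responsible.

Doxycycline can impair mitochondrial translation and slow growth, but to fool us it would need to raise HSPA5 severalfold and substantially lower LGR5. At 1 µg/ml for 18 hours, that is unlikely. What about protein burden? ATF6(1–373) lacks the membrane anchor and luminal domain, so it is made in the cytosol and enters the nucleus without loading the ER folding machinery. It also activates the HSPA5 promoter directly, an effect that should far exceed any general burden. Treating rtTA3-only cells with doxycycline would check the drug's contribution, but we have little reason to expect it to change the result.

So we expect HSPA5 to be clearly higher with doxycycline than with vehicle, roughly severalfold, and LGR5 to be lower, given the assumed loss of stemness. Eighteen hours should allow both transcripts to respond, although the LGR5 fall is indirect and may be more modest.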